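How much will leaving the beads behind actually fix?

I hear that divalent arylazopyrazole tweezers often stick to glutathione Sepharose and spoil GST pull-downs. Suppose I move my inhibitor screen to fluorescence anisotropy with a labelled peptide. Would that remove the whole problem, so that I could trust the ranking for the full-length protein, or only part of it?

It removes resin interference, but has not been shown to predict full-length inhibition better. With Importin α and Taspase 1, tweezers giving unusable pull-downs can weaken peptide binding roughly tenfold or more. Sticking probably explains the disagreement, but dilute peptide may also be easier to block, and other proteins need checking. Keep pull-downs only where bait-free beads show no lasting yellow or compound-dependent prey retention, and nothing aggregates. Make the switch: preincubate peptide with compound, titrate partner, rank by apparent KD over uninhibited KD, and confirm hits on full-length protein without resin.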